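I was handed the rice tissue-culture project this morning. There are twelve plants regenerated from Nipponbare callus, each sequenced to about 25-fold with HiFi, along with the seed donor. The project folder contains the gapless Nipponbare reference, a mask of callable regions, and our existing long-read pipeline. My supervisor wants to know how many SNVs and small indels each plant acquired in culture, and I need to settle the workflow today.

The natural first move is to run our existing aligner, keep confidently mapped reads and count variants inside the mask. Is there anything here that would defeat that?

It would fail if these plants carried substantial DNA missing from the reference. Those reads would be forced onto similar repeats, where neither mapping quality nor masking would reliably exclude them. I would then favor minimap2 over Winnowmap2 and test simulated reads with and without filtering by origin.

But these are Nipponbare plants, and I have a gapless Nipponbare reference. Culture may move a few transposons, but it will not supply large tracts of unrepresented sequence. The standard workflow fits, and I will leave the aligner alone.

I will run HaplotypeCaller as diploid, require quality by depth of at least 2, or 5 for single-base indels, and exclude alleles seen in the donor. Heterozygous calls stay, since new mutations usually affect one copy. Then I will report SNVs and indels separately per callable megabase, using sites well covered in both donor and regenerant.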